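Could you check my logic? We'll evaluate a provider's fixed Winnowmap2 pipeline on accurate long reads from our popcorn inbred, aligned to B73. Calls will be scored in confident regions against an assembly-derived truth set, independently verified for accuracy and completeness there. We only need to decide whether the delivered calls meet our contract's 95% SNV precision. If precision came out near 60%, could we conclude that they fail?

Most people would first question the truth set, but your independent verification covers that.

What catches my eye is that the pipeline reports mismatches as discoveries, so routine placement errors can multiply into a large false count. This needs reads with no proper destination and similar sequence to attract them. Your popcorn probably supplies both. DNA absent from B73 can map confidently onto repeats inside trusted regions, and in such plants Winnowmap2 seems to trail minimap2, despite their tie in humans.

However, you are asking only whether these delivered calls meet a threshold. A false call counts against the contract whatever produced it. Simulating reads and filtering by origin might explain the shortfall, but could not change it. Score the calls as planned, dividing true calls by all calls, and if you get about 60%, report that they fail.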